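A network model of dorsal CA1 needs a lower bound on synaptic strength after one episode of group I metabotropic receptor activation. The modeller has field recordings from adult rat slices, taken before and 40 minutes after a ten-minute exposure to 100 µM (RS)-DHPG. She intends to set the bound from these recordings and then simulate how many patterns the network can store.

The bound, relative to baseline, is 1 − M, where M is maximal fractional LTD. A recording at concentration C instead supplies

L = M × C^h / (EC50^h + C^h),

where h is the Hill slope. With a dorsal EC50 around 120 µM, 100 µM makes L roughly M/2, so her bound would allow only half the true weakening.

L approaches M only far above the EC50. She should therefore measure at 1 mM and accept that value if 3 mM adds nothing appreciable. The EC50 is too provisional to justify simply doubling her existing values.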